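This method is for mapping where full-length heparin binds a protein by bottom-up hydrogen–deuterium exchange mass spectrometry (HDX-MS).

The usual practice of saturating the protein with ligand can destroy the map. Even equimolar heparin can make the whole protein appear protected and severely degrade peptide coverage and spectra. For a small, unglycosylated protein such as recombinant α1-microglobulin, in cold, mildly alkaline buffer without added salt, protection is already widespread at two proteins per chain, and coverage falls most in the strongly protected regions. At five proteins per chain, coverage is better and protection is localized, with uptake in the main regions reduced by roughly a third to a half at 30 seconds.

Binding to this protein is mainly electrostatic, and each chain probably binds several proteins. Blanket protection and peptide loss might come from aggregation during labeling, or from contacts that cover more of the protein as heparin increases. Alternatively, heparin carried into the acid quench might interfere with digestion or peptide detection.

For a small protein in low-salt buffer, start at a 5:1 molar ratio of protein to heparin, alongside 2:1 and heparin-free samples. Include a 30-second labeling time, since protection at 5:1 shows early. The heparin concentration in mg/mL is protein concentration (µM) × chain mass (kDa) / (1000 × protein:chain ratio). Assuming 10 kDa chains, 50 µM protein needs 0.1 mg/mL heparin at 5:1. This ratio is a nominal starting point, so titrate from there.

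Results differ between labs, so check the effect on your own protein. Add a 1:1 sample and a control that receives the same heparin dose only at the quench, then compare coverage and 30-second uptake across replicates of all samples. Deterioration in that control reveals interference after labeling, in which case try removing heparin before digestion.

This guidance rests on a small protein binding long chains at low ionic strength, and salt weakens electrostatic binding. For larger or glycosylated proteins, physiological buffers, heparan sulfate or short oligosaccharides, include a 5:1 sample as a cheap precaution, but run the check before committing a full experiment to protein excess. If nothing is protected, confirm binding in the labeling buffer, for example by a size-exclusion shift, and then raise the heparin.

Keep conventional ratios when 1:1 gives localized protection with good coverage. Otherwise, for a small protein with full-length heparin in low salt, default to 5:1 and include 30-second labeling.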